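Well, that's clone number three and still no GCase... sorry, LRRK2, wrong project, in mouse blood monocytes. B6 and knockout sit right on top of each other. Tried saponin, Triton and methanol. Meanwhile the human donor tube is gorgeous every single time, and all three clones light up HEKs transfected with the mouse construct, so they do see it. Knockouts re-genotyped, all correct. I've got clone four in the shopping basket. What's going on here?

Leave clone four in the basket. Mouse monocytes probably have too little LRRK2 to detect by flow, much less than human ones. Transfected HEKs prove recognition, but not sensitivity at endogenous levels.

Order BAC transgenics overexpressing wild-type mouse Lrrk2 from its own promoter (JAX 012466), which brings myeloid cells to roughly human levels. Run them beside knockouts and nontransgenic littermates, subtracting the knockout median. If only transgenics separate, endogenous protein is below your detection limit. Report results as overexpression, which may alter cell behaviour.

Meanwhile:

1. Check abundance by blotting purified B6 and knockout monocytes (marrow gives more), alongside equal numbers of human monocytes and a lung or kidney control. A faint or absent mouse band supports low expression.
2. If the band is strong, suspect background, especially if the knockout sits well above unstained. Use Fc block and titrate a direct PE or Alexa Fluor 647 conjugate, avoiding anti-mouse secondaries.
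3. Stain splenic B cells alongside, as they express LRRK2 well, though they too may need the transgene to separate.

If you need native levels, switch to blotting, with pThr73 Rab10, with and without MLi-2, for activity.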